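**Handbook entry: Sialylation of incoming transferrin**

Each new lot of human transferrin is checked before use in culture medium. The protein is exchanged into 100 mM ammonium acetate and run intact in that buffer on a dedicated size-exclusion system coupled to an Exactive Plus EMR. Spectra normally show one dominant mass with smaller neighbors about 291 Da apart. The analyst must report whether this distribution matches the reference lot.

1. Keep the standard gentle settings. Minimum-energy All Ion Fragmentation is useful when trifluoroacetic acid eluents create adducts that resemble glycoforms and resist in-source activation. This assay runs in ammonium acetate, so that cause is absent.
2. Inject both lots in triplicate in one session, because instrument response drifts.
3. Deconvolute identically and assign the 291 Da steps provisionally to sialic acid, since they match its residue mass.
4. Compare each form's share of total intensity against the acceptance limits, as shares allow for small loading differences.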